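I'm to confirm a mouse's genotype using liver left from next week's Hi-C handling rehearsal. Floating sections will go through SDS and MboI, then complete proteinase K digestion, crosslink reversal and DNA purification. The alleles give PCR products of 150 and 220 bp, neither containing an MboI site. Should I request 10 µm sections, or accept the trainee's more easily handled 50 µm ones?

An enzyme working through a slab makes me pause, because sheltered material can escape treatment. Indeed, MboI cuts liver poorly above about 10 µm, even where MNase does well, perhaps because it penetrates less easily. For a contact library, which depends on cut ends, I would need 8–10 µm.

But could incomplete cutting change a genotype? It would have to alter either the template or its recovery. Neither amplicon has an MboI site, so both survive whether digestion is complete or fails entirely. Proteinase K then dissolves the tissue, releasing DNA from every depth.

These sections will very likely be underdigested, and the same alleles will amplify regardless. I'll accept the 50 µm sections and run the ordinary PCR.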